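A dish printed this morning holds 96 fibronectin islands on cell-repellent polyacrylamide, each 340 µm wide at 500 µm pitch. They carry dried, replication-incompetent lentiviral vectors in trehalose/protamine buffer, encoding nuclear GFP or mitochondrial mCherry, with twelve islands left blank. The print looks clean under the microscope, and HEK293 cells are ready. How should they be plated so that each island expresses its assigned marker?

Dried vector appears to stay largely where it was printed, transducing the cells that land on it. Wrong markers can therefore be traced to two terms:

Contamination = background spread + transfer caused by handling.

A wash before seeding aims to reduce the first term, but that term is already small if little vector diffuses freely. Meanwhile, flow may carry vector across a gap of only 500 − 340 = 160 µm, raising the second. Washing after attachment may likewise move cells that carry vector, and gains little because the gel already confines growth.

It follows that both washes should be omitted. Keep the dish on ice and seed it today, unrinsed, by gently adding cells in complete medium at about 40% confluence. Leave it still for 30 minutes at room temperature, then move it smoothly to 37 °C and 5% CO₂ in that same medium.

After two to three days, estimate contamination as fluorescent cells divided by all cells on the blanks. The mechanism is untested and the evidence qualitative, so check any proposed rinse against an unrinsed dish from this print.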